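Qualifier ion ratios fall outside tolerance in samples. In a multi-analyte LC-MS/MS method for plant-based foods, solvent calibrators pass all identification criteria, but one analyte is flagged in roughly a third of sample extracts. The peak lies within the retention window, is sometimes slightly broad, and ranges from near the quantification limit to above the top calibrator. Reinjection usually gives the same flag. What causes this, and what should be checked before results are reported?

The likeliest cause is a co-eluting matrix compound contributing to one transition. Clean calibrators, repeatable flags and broadened peaks all fit that. However, saturation may explain the highest samples and poor ion statistics the lowest, so first plot ion ratio against peak area, marked by commodity.

Failures that cluster by commodity suggest interference. Overlay the quantifier and qualifier traces and look for shoulders or offset apexes, then examine a blank of the same food, unspiked and spiked. A high qualifier-to-quantifier ratio suggests interference in the qualifier, while a low one suggests a contaminated quantifier and an overestimated result. Acquire two or three more transitions and validate a clean pair, or separate the interference with a shallower gradient or a different phase, such as biphenyl.

Failures above the top calibrator suggest that the stronger transition is saturating, which also broadens the peak. Dilute five- or tenfold and reinject. The ratio should recover, and those samples need diluting into range anyway. Dilution generally won't correct a ratio distorted by a shared transition, which helps distinguish the two.

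Failures near the quantification limit that scatter in both directions suggest a weak qualifier. Check integration and aim for at least 12 points across the peak. Narrower scheduling windows allow longer dwell times, but you may need to raise the reporting limit. If both traces broaden together, also try a smaller injection or weaker sample solvent.

Before reporting, confirm that the reference ratio comes from standards in the same sequence, that blanks show no carryover, and that matrix spikes pass. Apply your governing tolerance, for example ±30% relative under the SANTE pesticide guidance, without widening it to clear flags. Report a positive only when identification criteria are met within the calibrated range. Anything still failing is unconfirmed rather than absent, and needs a second column or high-resolution MS, especially near a legal limit. Passing results for the other analytes can be released.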